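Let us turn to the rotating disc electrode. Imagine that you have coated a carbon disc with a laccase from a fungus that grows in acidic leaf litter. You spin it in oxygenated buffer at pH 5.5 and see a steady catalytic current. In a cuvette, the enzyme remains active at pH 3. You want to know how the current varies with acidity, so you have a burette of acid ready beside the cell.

The obvious experiment is to add acid and plot the current as you go. That assumes the same amount of working enzyme at every point. Yet a protein that tolerates acid in solution, even in its natural habitat, can be irreversibly inactivated at that pH on an electrode. Your curve would then mix pH dependence with accumulated damage.

So begin by collecting everything essential at pH 5.5. Next, and this matters most, make each acid exposure a round trip with a fresh film, going slightly lower each time. Back at 5.5, divide the final background-subtracted current by the initial current, keeping potential, rotation rate and oxygen supply the same. Compare that ratio with a film given identical swaps at constant pH, since films also decay with handling.

If the current collapses, be prepared for it to stay lost. Take no potentials or kinetic constants from an unrecovered film, and do not reuse it.

Then locate the failure. Check the dissolved enzyme at that pH by circular dichroism and visible absorption. Repeat the electrochemistry under a dialysis membrane so that nothing escapes, and add an inert salt to test for reversible electrostatic effects. Avoid chloride, which inhibits laccases. Persistent loss with intact solution spectra points to the surface.

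Surface infrared spectroscopy can distinguish missing protein from altered protein. Read any amide I shift alongside activity, because reorientation can also shift bands.

If you must work below the limit, try preincubating the enzyme with a redox partner that tolerates the surface. Trap both under the membrane and scan at a few millivolts per second, since fast scans can hide mediation. Check each protein alone, a non-partner and a redox-inactive variant. The mediated signal's position depends on kinetics and is not a midpoint potential.

Some proteins escape this trouble entirely, and the structural explanation rests on limited, indirect evidence. Measure the limit for each protein on each surface.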